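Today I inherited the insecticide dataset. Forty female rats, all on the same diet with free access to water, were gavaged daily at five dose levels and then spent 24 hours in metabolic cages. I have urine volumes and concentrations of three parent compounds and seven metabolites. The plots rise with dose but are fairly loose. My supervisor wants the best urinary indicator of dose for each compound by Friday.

A quick report in micrograms per day would treat that looseness as dilution and could leave most of my ten fits worse. These rats lived alike and were sampled around the clock, so absorption, metabolism and recovery may matter more. Urine left on the funnel also puts error into every amount I calculate.

I expect the lipophilic parents to suffer most. The polar metabolites might pick up a few hundredths in R², though they could drop too. That expectation rests on little evidence, so I need my own check.

I'll plot volume against dose first, because a trend would mean that multiplying changes the signal. Next I'll log the detected concentrations and their volumes, centre both within dose groups, and regress concentration on volume. Pure dilution would give −1, and I need a slope below −0.5 for any reduction in log-scale scatter.

Then I'll fit concentration and amount in identical animals and bootstrap the R² difference within groups. Concentration stays unless the improvement is clear. If the top doses overlap, I'll look for a plateau.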